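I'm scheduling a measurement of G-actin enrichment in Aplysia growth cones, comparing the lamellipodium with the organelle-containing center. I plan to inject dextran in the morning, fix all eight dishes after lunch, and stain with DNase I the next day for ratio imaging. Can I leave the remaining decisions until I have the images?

Your analysis will translate an entire signal into the amount of one species, so anything else that contributes will be counted as that species. Something similar happens when loss of an infrared band in partly light-oxidized triarylamine amides is read as hydrogen bonding: radicals made by light deplete it too, probably through association with neutral molecules, and the estimate runs high.

DNase I stains filament pointed ends and mitochondria as well as monomer. On limited evidence, the non-extractable part peaks in the center of these cones, so your ratio will probably undersell peripheral enrichment. Once everything is fixed, you lose the chance to check.

Decide before lunch, therefore, and reserve four dishes for live extraction, aiming for a dozen cones per group. Give them 3–5 minutes in osmotically matched stabilizing buffer with 1% Triton and 10 µM each of phalloidin and taxol, wash once, and fix. Stain and image all eight together. Alongside enrichment, report each region's extracted DNase I mean divided by its fixed-first mean.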